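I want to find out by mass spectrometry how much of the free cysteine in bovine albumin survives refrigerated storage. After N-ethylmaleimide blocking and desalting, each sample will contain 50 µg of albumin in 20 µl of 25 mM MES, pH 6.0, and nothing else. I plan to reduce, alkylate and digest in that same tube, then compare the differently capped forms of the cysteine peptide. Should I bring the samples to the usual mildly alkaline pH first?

Yes, raise the pH and do an ordinary solution digest.

Adjustment is wasted effort when a mammalian lysate in MES, SDS and Triton X-100 is headed for SP3 cleanup. Ethanol captures that protein on carboxylate magnetic beads at pH 6.0, even with N-ethylmaleimide present, and the acidic buffer is washed away before digestion. Your enzymes, however, are going into the very solution that contains the MES. Trypsin needs mildly alkaline conditions, and at pH 6.0 you would get slow, incomplete cleavage.

1. Finish blocking and desalting before you reduce anything. Leftover N-ethylmaleimide could otherwise cap newly released thiols and blur the distinction you want to measure.
2. Add 80 µl of 100 mM HEPES, pH 8.0, to each sample. This comfortably outweighs the small amount of MES. Use a buffer-only mixture to confirm a final pH of roughly 7.7 to 8.0.
3. Add DTT to 5 mM and incubate at 55 °C for 30 minutes to open the disulfides.
4. Cool to room temperature, add iodoacetamide to 15 mM and leave in the dark for 30 minutes. The newly reduced cysteines now carry a different cap from those that were originally free. Quench the excess with another 5 mM DTT.
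5. Add 0.5 µg each of trypsin and Lys-C, giving 1:100 enzyme to protein for each. The pair leaves fewer missed cleavages than trypsin alone. Incubate overnight at 37 °C.
6. Acidify with trifluoroacetic acid to below pH 3 and desalt the peptides on C18.
7. Run the samples, search with both cysteine caps as variable modifications, and compare the ratio of the two peptide forms across your storage times.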